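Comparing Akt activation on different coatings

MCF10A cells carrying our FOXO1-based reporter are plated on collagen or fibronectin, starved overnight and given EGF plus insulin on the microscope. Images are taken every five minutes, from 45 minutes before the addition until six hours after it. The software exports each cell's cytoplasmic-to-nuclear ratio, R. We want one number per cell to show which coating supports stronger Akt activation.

These traces arise as phosphorylation drives the reporter from the nucleus. For about an hour, kinases besides Akt probably contribute, inflating the peak.

1. Pretreat separate wells with MK2206 and ipatasertib to reveal Akt-independent export. Expect a brief rise, then suppression, even when both work.
2. Score median R over 90-360 minutes, provided both controls have settled by then, because only later signal is specific.
3. Subtract each cell's prestimulation median to remove resting differences. This cannot rescue the peak.
4. Recheck the timing for other cells, reporters or stimuli, since it may differ.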